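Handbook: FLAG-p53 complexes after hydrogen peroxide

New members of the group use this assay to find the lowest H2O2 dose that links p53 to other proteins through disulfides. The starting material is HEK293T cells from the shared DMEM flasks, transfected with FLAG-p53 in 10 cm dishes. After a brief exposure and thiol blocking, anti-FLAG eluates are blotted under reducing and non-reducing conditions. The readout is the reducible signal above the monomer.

1. Grow the cells beforehand in low-glucose DMEM (1 g/L). Standard 4.5 g/L medium can nearly erase the signal, probably by supporting NADPH-dependent disulfide removal.
2. Test overnight and multiday adaptation, because no minimum is established.
3. Add H2O2 in low-glucose medium too. Exposing high-glucose cells in PBS will not bring the complexes back.
4. Include high-glucose dishes and untreated controls for both media. These check an effect that rests on few blots and reveal any background oxidation.
5. Record glucose beside your threshold dose, since the threshold may depend on it.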